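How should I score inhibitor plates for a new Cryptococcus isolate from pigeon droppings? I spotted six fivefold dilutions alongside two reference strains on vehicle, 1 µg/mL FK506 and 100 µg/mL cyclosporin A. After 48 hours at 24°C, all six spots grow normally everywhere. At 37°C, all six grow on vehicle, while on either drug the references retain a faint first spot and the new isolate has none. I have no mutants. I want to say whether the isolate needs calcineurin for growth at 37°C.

Compare each drug plate with its vehicle plate at the same temperature, and take the loss of growth at face value. Your data support a strong requirement for calcineurin at 37°C.

The reading that needs more caution is a weak response. A strain that keeps growing may simply be incompletely inhibited by both compounds, and a deletion is then needed before anyone calls the enzyme dispensable. Your isolate loses every spot on either drug, so there is no surviving growth to explain. In sensitive strains, inhibitors can approximate deletion well.

1. Count the spots lost relative to vehicle for each strain, drug and temperature.
2. Subtract the loss at 24°C from the loss at 37°C. You have nothing to subtract, which also argues against general toxicity at these doses.
3. Convert a loss of n spots into a roughly 5^n-fold reduction. Because even the densest spot is blank, your isolate is beyond the range of the series. Report a reduction of thousands-fold or more, without an exact value.
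4. Check that the drugs agree. They use different binding proteins, so the same strong, temperature-specific effect makes an unrelated target of either compound an unlikely explanation.
5. Transfer the 37°C plates to 24°C for another 48 hours. Regrowth indicates that cells were arrested, whereas spots that stay blank suggest that they died.
6. Repeat with independent starter cultures, and show the vehicle and 24°C plates in your figure.

Avoid ranking the new isolate above the references on the strength of one faint spot, since all three are at or near the detection limit. You can write that both calcineurin inhibitors block its growth at 37°C but not at 24°C, indicating calcineurin-dependent growth at high temperature. You do not need to construct mutants to make that statement.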